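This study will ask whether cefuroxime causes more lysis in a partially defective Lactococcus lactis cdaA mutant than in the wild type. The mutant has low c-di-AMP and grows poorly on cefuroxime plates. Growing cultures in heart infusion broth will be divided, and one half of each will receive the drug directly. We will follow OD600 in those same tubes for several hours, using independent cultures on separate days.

These curves arise because cefuroxime interferes with cell wall assembly in growing cells, and the culture loses turbidity as they break open. The signal therefore reflects drug-induced lysis in the broth itself.

A different measurement, lysis after transfer to pure water, requires growth in unsalted glucose-yeast extract broth, because prior growth with NaCl makes such mutants appear less fragile. Our cells stay in their broth throughout, and heart infusion is a medium in which cefuroxime-induced lysis shows. No change of medium is called for.

For each treated culture, we will calculate the fractional loss of turbidity as (peak OD600 − final OD600) / peak OD600, using blank-corrected readings and a common end time. We will plot the untreated halves alongside to show any decline that occurs without the drug. Each independent culture will count as one replicate, however often it is read.

We will run the experiment in heart infusion as proposed and report the difference between mutant and wild type, paired by day, with its confidence interval.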